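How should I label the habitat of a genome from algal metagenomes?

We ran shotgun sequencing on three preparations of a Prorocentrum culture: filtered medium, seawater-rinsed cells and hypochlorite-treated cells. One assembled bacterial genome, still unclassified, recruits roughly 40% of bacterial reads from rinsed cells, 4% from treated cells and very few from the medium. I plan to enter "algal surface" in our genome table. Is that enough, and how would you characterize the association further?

Enter "closely associated, location unresolved." A bacterium living inside algae can lose most of its read share after bleaching. Hypochlorite may damage DNA within the host, or the bacterium may replicate inside while having a more numerous extracellular stage. Both would act before extraction, so they affect shotgun reads as well as amplicons, and both would repeat across replicates.

Work through these steps.

1. Base the association on enrichment in rinsed cells over the medium. Do not divide 4 by 40 and conclude that a tenth lives inside.
2. Place the genome in a phylogeny. Membership of an obligately intracellular group, such as the chlamydiae, favors internal replication despite the drop.
3. Sequence 18S to see whether another eukaryote in the culture could be the real host.
4. Locate the bacterium by fluorescence in situ hybridization (FISH), using a taxon-specific probe and an antisense control. Orthogonal views of confocal stacks separate internal from wall-bound signal. Confirm by transmission electron microscopy if you can. This is the step that decides your label.
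5. Examine many cells, since a taxon that dominates the reads may be absent from most hosts. Measure its 16S copies by digital PCR and the fraction of positive hosts by FISH flow cytometry. Then calculate bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive), with copies and host cells referring to the same amount of sample. The result includes attached bacteria.
6. Sample throughout the growth curve, as relative abundance can shift severalfold.

Until you have images, report both percentages and list surface attachment, an extracellular stage and internal DNA loss as possible explanations. The evidence for this caution is narrow, and internal DNA damage has not been demonstrated, so there is no correction factor. Surface bacteria are depleted too, so your original label may yet prove right.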